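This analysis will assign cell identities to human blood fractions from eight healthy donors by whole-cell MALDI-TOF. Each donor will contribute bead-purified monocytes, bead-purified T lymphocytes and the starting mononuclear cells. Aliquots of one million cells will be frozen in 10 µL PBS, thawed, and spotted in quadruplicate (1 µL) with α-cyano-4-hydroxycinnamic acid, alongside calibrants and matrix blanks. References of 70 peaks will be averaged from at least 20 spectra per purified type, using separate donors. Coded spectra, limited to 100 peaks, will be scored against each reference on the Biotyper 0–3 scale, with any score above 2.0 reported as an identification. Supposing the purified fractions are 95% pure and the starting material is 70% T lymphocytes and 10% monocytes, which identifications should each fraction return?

Each score reflects the fraction of reference peaks found, the fraction of sample peaks matched, and the agreement in their intensities. The scale is logarithmic, and 2.0 corresponds to a product of these three terms of about 0.1, so a partial match can pass and one spectrum can match two references.

In the purified fractions, 5% contamination should add only a few peaks. Each fraction should match its own reference well, while missing peaks and different intensities should hold down its score against the other.

The starting material needs more thought, because T lymphocytes outnumber monocytes seven to one and might suppress their signals or crowd them out of the 100-peak list. However, the spectrum samples protein, and a monocyte contains roughly two to four times as much as a resting lymphocyte. Monocytes should therefore supply roughly 20–30% of the protein, enough for their strongest distinctive peaks to appear. Shared proteins, such as ubiquitin and histones, will also count towards both references.

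As a rough illustration, recovering 45 of the 70 monocyte peaks among 100, with intensity agreement of 0.5, would score about 2.2, whereas recovering only 30 would score about 1.8. Many weak peaks can thus be lost before identification fails, although the margin is too narrow to promise a pass for every donor. We will report both scores, without treating them as proportions or reading a low score as absence.

We expect the purified monocytes to return monocytes and the purified T lymphocytes to return T lymphocytes. The starting mononuclear cells should return T lymphocytes and probably monocytes as well, with the monocyte score near the threshold.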